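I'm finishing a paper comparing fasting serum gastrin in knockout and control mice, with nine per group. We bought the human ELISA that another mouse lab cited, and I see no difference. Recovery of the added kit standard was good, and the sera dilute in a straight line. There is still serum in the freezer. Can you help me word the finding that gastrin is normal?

A human ELISA can read truly hypergastrinaemic mice as normal, even when others have published with it. Your spike tested human hormone, and cross-reacting material can also dilute linearly, so hold that sentence.

Get serum from roughly four mice with established high gastrin and four matched controls, and run it on your kit. If they separate about as expected, report your fold change and confidence interval. If they don't, your result is uninformative, and the frozen serum should go to a mouse-validated radioimmunoassay. The evidence involves just one kit, so yours may pass.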